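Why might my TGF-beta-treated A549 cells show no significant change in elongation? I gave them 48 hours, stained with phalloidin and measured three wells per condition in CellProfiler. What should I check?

My first suspect is the segmentation, particularly if the cells look spindly by eye, since 48 hours is usually enough for A549. Overlay the CellProfiler outlines on a few images. If long cells have wrong or missing outlines, it's the analysis, whereas if both groups look like cobblestones, it's the culture or treatment.

- Outlines may be clipping or splitting long cells. Seed from nuclei, use Propagation on the phalloidin and lower the threshold to capture thin ends. Check how many cells border exclusion removes, since losing the longest makes treated wells look like controls. If unsure, hand-trace cells from randomly chosen nuclei in both groups, with the outlines hidden, and see whether a difference appears.
- Crowded cells have no room to elongate. Treat at about 30 to 40% confluence, ideally after a night in 0.5 to 1% serum.
- The TGF-beta may be weak. Try a fresh aliquot of TGF-beta1 at 5 ng/ml, reconstituted as directed, usually in dilute acid with BSA.
- The readout may be insensitive. Use major divided by minor axis length, and compare each well's median and upper quartile, since only some cells may elongate.
- Three wells give little power. If all shift the same way, run three or four independent experiments and compare them as pairs.

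If the cells still look unchanged, stain for nuclear SMAD2/3 after an hour and E-cadherin loss at 48 to 72 hours. No SMAD response points to the ligand or your cell stock. If both respond, extend to 72 hours and score stress fibres and cell scattering too.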